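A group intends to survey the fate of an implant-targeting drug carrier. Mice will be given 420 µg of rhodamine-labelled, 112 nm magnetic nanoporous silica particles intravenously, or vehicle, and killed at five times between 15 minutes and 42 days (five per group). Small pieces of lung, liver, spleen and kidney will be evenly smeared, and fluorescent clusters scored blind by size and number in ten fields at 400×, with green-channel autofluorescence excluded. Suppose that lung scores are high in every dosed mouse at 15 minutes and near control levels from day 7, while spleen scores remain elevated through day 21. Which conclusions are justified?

Each organ is represented by one small smear and ten high-power fields, so the score is a semi-quantitative sample of its particle load. Particles are unevenly distributed, for example between the red and white pulp of the spleen, and a single piece could read too high or too low.

For sampling to create this pattern, however, it would have to hit rich areas of lung in every dosed mouse at 15 minutes, then consistently miss them in separate groups from day 7 onwards, while continuing to find particles in the spleen. That is implausible. Intravenous particles are delivered throughout the lung's capillary bed, even smearing reduces local patchiness, and each time point draws on five animals and fifty fields per organ, scored blind. Vehicle controls and the exclusion of autofluorescence establish the background. Sampling adds scatter that could obscure a modest difference between adjacent times, but it will not explain a fall from uniformly high scores to near control levels.

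The group can therefore conclude that the carrier accumulates in the lung rapidly but transiently, with the detectable load largely gone by day 7, and that labelled material persists in the spleen for at least three weeks. This makes physiological sense. The lung is the first capillary bed reached after intravenous injection and can temporarily hold particle aggregates, whereas splenic macrophages take up circulating particles and retain them.

These findings should be reported as relative time courses within each organ, since cluster scores do not give a percentage of the injected dose or show that the particles leaving the lung are the ones found in the spleen. For implant targeting, the practical message is that lung trapping is short-lived, while the spleen is a longer-term site of off-target retention.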